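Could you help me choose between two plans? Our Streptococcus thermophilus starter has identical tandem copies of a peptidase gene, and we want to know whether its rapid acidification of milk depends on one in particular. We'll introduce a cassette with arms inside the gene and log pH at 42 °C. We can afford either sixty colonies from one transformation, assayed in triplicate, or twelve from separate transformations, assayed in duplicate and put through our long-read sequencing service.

Your construct can enter either of two sites, and a resistant colony doesn't reveal which. In any such experiment, a large sample can feel comprehensive while containing the same event over and over. Colonies from one culture may even be siblings.

Imagine that the second copy drives acidification, but all sixty cassettes lie in the first. You would get beautifully consistent parental curves and conclude that neither copy matters individually, having tested only one.

In pneumococcus, identical tandem copies can yield knockouts so unequally that the copy probably behind the phenotype goes unrecovered. Nobody knows why, and the evidence is confined to one locus and cassette, so for your starter this is a reason to check.

Take the twelve. Use reads reaching into unique flanking sequence or across the junction to assign each insertion, and confirm that the duplication is still there before looking at the pH curves. If you have both mutants, compare them. If one is absent, its share could still be as high as 22%, at 95% confidence, but it could also be zero, so further picking may never deliver it. In that event, try a new construct with one arm specific to the missing copy's position, and map those clones too.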